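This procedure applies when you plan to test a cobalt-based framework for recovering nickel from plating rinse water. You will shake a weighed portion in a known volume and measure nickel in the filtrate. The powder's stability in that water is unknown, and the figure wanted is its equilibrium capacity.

1. Sample early and late, from 10 minutes to 24 hours. ZIF-8 can capture copper and then release some, so reproducible early readings can overstate capacity. Labs' findings differ even there, so treat this as a risk to check with nickel.
2. Plot dissolved nickel until it is steady, because one point cannot reveal a rebound.
3. If nickel rises beyond replicate scatter, refilter more finely, since particles can mimic release.
4. Report (initial concentration − plateau concentration) × volume / initial powder mass as capacity, because any earlier peak is temporary.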